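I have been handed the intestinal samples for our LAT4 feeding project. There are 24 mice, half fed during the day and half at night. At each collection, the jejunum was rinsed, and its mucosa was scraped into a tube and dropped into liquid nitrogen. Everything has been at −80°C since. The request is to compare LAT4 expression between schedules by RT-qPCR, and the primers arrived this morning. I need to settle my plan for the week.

I will use the scrapings as they are and do an ordinary RNA extraction. Seeing LAT4 next to scraped mucosa did make me pause, since that material can be too degraded for a Western blot. The likely reason is that torn cells meet digestive proteases and mucus. For a blot, I would have requested fresh intestine, washed it well and detached the villi with cold EDTA before lysis.

However, my readout is the transcript, which proteases do not cut. Rapidly frozen scrapings suit this job, and there is no reason to use more mice.

I will homogenize each sample directly in guanidinium lysis reagent without letting it thaw first, purify the RNA and treat it with DNase. After checking integrity, I will reverse-transcribe equal amounts and include controls without reverse transcriptase. Both schedules will be represented in every batch. Provided that primer efficiencies are near 100%, I will calculate relative expression as 2^(−ΔΔCt), using reference genes that are stable across schedules. My report will describe the result as LAT4 mRNA abundance.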